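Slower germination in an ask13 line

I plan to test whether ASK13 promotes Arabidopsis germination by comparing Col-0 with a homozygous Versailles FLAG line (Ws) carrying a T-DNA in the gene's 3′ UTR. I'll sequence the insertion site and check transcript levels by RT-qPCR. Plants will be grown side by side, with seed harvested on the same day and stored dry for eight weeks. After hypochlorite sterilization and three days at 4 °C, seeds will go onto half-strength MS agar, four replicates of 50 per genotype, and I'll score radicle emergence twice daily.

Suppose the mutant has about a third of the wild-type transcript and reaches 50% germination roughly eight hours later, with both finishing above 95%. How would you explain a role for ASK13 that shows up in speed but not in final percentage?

The obvious reading is that ASK13 helps set the pace of germination without being essential for it. As an SKP1-like protein, it might help SCF ubiquitin ligases clear an inhibitor of germination. With less ASK13, clearance would take longer, but the remaining protein and related ASKs would eventually get nearly every viable seed through. Both curves would then finish above 95%, with one running late.

That explanation requires the lines to differ only at ASK13. T-DNA lines can carry extra insertions or other mutations, and sequencing the known site won't exclude those. Here, though, there is a much larger and certain difference: your mutant is in Ws and your control is Col-0. These accessions differ at hundreds of thousands of sites, and dormancy, hormone sensitivity and germination speed all vary among accessions. Eight hours is well within what background alone could plausibly produce. Growing the plants together, storing the seed and stratifying it reduce environmental variation and dormancy, but they leave the genetic difference in place.

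The transcript result has the same problem. A 3′ UTR insertion may leave expression intact, and Ws might naturally express less ASK13 than Col-0, or carry a mismatch under one of your primers.

Repeat both germination and RT-qPCR against the parental Ws line, ideally including wild-type siblings from a backcross, with seed from several mother plants per genotype. Score every few hours through the steep part of the curve, since the delay is shorter than your current interval. If it persists, rescue with a genomic ASK13 copy or reproduce it with an independent allele, which also deals with stray mutations.

As designed, the result would show only that this Ws-derived line germinates later than Col-0. You could not yet attribute the delay to ASK13.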